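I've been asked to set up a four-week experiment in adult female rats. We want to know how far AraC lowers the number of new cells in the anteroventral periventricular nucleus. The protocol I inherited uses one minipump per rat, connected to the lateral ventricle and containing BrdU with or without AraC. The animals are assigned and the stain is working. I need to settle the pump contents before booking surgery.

I'll keep both drugs in the one pump, as written. Ventricular delivery becomes a problem for lateral targets such as the medial amygdala, which neither drug appears to reach. There I would inject BrdU systemically and confirm suppression separately. My nucleus borders the third ventricle, where co-infusion works. I'll use 4.5 µg/µL BrdU, with or without 33 µg/µL AraC, in artificial cerebrospinal fluid at 0.11 µL/h for 28 days. Then I'll report knockdown as 1 − (mean AraC count ÷ mean vehicle count).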